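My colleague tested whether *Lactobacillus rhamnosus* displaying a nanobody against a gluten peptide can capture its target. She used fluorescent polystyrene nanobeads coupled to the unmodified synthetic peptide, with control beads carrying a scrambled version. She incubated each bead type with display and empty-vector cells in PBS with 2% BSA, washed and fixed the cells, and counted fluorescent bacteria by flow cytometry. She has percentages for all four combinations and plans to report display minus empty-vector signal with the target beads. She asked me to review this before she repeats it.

Her approach is sound, and she should keep her buffer.

I first checked what the particles carry. Enveloped particles made in mammalian cells bear producer-cell glycoproteins, which probably bind lectins on lactobacilli. Albumin does not block that interaction, so particles lacking the target can overstate background, and a competing sugar such as methyl-α-D-mannopyranoside becomes useful. Her particles consist of polystyrene and synthetic peptide. They have no glycans for a lectin to bind, so there is no reason to add sugar. BSA is a suitable blocker for ordinary sticking to plastic.

For the repeat, she should proceed as follows.

1. Match the two stocks by bead number, so that a difference in dose cannot pass for specificity.
2. Put 3 × 10⁷ washed cells in each tube in PBS with 2% BSA, again testing both bead types on both strains. Include cells without beads to set the fluorescence gate.
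3. Titrate the beads in a constant final volume, and choose the dose that best separates capture from the controls.
4. Incubate all tubes for the same time at the same temperature, keeping her original conditions.
5. Wash the tubes identically, fix in 4% formaldehyde, and record the percentage of fluorescent bacteria. Run beads alone to check that aggregates are not being counted as cells.
6. Stain the display tag in a separate aliquot, because cells without nanobody limit the positive fraction she can expect.
7. Report all four percentages, and calculate nanobody-dependent capture as display minus empty-vector signal with the target beads.

The scrambled beads should give low, similar signals on both strains. If they do, a reproducible excess of target beads on the display strain can be read as specific capture, just as she intended.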